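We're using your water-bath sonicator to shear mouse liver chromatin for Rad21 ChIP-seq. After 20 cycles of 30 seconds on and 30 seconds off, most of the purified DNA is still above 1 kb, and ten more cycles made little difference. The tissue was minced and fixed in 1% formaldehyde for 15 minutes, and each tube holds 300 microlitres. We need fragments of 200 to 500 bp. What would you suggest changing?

I'd change the sample preparation first, by isolating nuclei and shearing them more dilute in an SDS buffer. When ten extra cycles barely help, more will mostly risk damaging Rad21.

1. Clean up the nuclei, because liver's abundant protein and debris hinder shearing. Dounce the fixed tissue in cold hypotonic buffer with 0.5% NP-40 and protease inhibitors, pass it through a 70 µm strainer, pellet at about 1,000 g and wash twice. Check for free nuclei under the microscope.

2. Strengthen the lysis and reduce the load. Resuspend nuclei from 10 to 20 mg of liver in 300 µl of 50 mM Tris pH 8, 10 mM EDTA and 0.5 to 1% SDS for 10 minutes. Avoid long spells on ice, which precipitate SDS, and dilute to 0.1% SDS with Triton-containing buffer before the IP.

3. Check energy transfer. Use the hard plastic tubes specified for the holder, high power, the marked water level and a 4°C bath. Try 100 to 150 µl if the tubes allow it, and spin down droplets every five cycles.

4. Shorten fixation on the next batch. Fifteen minutes isn't extreme, but 10 minutes at room temperature in fresh, methanol-free 1% formaldehyde should shear more easily. Quench with 125 mM glycine and wash promptly in cold PBS.

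For a quick pilot, split one nuclear preparation into neat and threefold diluted samples, and take aliquots at 5, 10, 20 and 30 cycles. Include chromatin that has sheared well before, if you can borrow some. If that fails too, the problem is the bath or tubes. Before sizing, treat with RNase, reverse overnight at 65°C, digest with proteinase K and purify, since residual crosslinks make DNA look larger. Choose the fewest cycles that put most of it at 200 to 500 bp.

If it still stalls, titrate micrococcal nuclease on the nuclei before adding SDS or EDTA, then sonicate briefly. Confirm Rad21 enrichment at known CTCF sites by qPCR before making libraries.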